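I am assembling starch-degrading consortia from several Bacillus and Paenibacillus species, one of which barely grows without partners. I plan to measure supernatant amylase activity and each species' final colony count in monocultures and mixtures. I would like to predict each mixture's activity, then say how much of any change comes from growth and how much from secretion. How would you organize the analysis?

Make your main prediction by adding the members' monoculture rates, with no weighting for abundance. This works well for Bacillus mixtures whose members grow independently, even though their counts shift in coculture.

Multiplying activity per cell by coculture counts gives several times the error, and the error can be hundreds of times larger when partners rescue a poor grower. In most of these species, activity flattens as counts rise, so the calculation creates gaps that look like stimulation or suppression. If starch breakdown products repress amylase expression, that could account for the flattening, but the plan is the same either way.

To estimate the contribution of growth, proceed as follows.

1. Pass partners' spent medium through a 30 kDa filter and confirm that the filtrate has no amylase activity.
2. Grow each species alone with 0 to 10% filtrate, and measure density and activity.
3. Fit V(n) = un/(K + n), where n is density, u is the plateau and K is the half-saturation density. Flat data cannot fix K, so take half the lowest density as a rough upper bound and set u to the mean activity. Spent medium sometimes raises activity, so a fitted plateau can be too high.
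4. Add the curves at the coculture densities. Expect this prediction to be much better than per-cell scaling, though less accurate than the simple sum.
5. Subtract the curves' total at monoculture densities from their total at coculture densities. This is the population effect.
6. Report observed activity minus the step 4 prediction separately, since it can partly cancel the population effect. This remainder can hint at altered secretion without demonstrating it.

Where partners rescue your poor grower, the simple sum will run low and the curves will run high. Assay those mixtures directly, and use the simple sum as your starting prediction for the rest.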